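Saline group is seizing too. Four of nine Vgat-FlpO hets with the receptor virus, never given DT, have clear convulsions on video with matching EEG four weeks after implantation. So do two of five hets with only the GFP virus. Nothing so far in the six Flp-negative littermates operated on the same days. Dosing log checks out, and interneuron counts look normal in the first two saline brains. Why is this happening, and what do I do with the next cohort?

The Vgat-FlpO line itself is the leading suspect, since hets can seize after injection and implantation without any ablation. Your six of 14, across both viruses, against none of six littermates fits that, though the groups are too small to prove it. The cause is unsettled, with three versions to separate, likeliest first:

1. The allele lowers seizure threshold and surgery tips the mice over. A knock-in can impair VGAT expression while leaving cell counts normal. Skull screws in place of depth electrodes reduce injury but may not prevent this.
2. The hets seize regardless of surgery, through the allele or a colony mutation.
3. Viral expression harms interneurons. If both viruses are Flp-dependent, your negative littermates express neither, so they don't exclude this. A lower dose would be the fix.

To separate these, run hets with implant only, hets with GFP virus plus implant, hets with surface electrodes only, and implanted negative littermates, six to eight each. Record for at least six weeks. Meanwhile, video unoperated hets, ask animal care staff about convulsions or unexplained deaths, and compare VGAT protein between genotypes in unoperated tissue. Keep the current controls recording.

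The next ablation cohort can still go ahead. Allow two weeks of recovery, record two baseline weeks and randomize receptor-injected hets to DT or saline. Add GFP hets given DT to check for toxin effects. Record through dosing and at least four weeks beyond, then compare the groups' changes from baseline weekly, since early clusters can fade to near background. Report negative littermates separately.

In mice already seizing, you can conclude at most that ablation worsens epilepsy. If you need to show that it causes epilepsy, switch to another driver or a Dlx enhancer virus in wild-type mice, piloting it the same way. Vgat-Cre needs the same scrutiny because it targets the same locus.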